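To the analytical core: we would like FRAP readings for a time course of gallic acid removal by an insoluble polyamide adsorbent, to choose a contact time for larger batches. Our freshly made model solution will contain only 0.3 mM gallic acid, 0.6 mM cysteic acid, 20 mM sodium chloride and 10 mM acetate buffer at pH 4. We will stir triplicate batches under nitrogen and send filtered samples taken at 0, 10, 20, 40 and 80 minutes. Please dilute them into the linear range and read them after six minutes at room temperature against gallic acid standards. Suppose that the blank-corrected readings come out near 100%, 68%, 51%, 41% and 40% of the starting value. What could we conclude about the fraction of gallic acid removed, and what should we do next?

The straightforward reading is that about 60% of the gallic acid is removed. FRAP measures reduction of ferric iron rather than gallic acid itself, so I need to check that gallic acid is the only reductant here and that it responds equally in samples and standards.

Cysteic acid catches my eye because a second reductant could create a false floor at 40%. But unlike cysteine, it has its sulfur fully oxidized to a sulfonate, so it cannot reduce the reagent. Chloride and acetate contribute no signal either. Nor do I expect these components to compete appreciably for iron, and dilute pH 4 buffer will barely disturb a reagent already buffered with much stronger acetate at pH 3.6.

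Gallic acid may still be developing color at six minutes, but the standards are the same compound read at the same time and temperature, so that cancels within the linear range.

Could it disappear without being adsorbed? Oxidation would concern me in alkaline, aerated solution, but this is a fresh solution at pH 4, under nitrogen, with no added metals, for only 80 minutes. The polyamide is insoluble and filtered out, so it should neither contribute color nor keep adsorbing after sampling. I find no reason to distrust the readings.

Removal is then 100 − 68 = 32% at 10 minutes, 100 − 51 = 49% at 20, 100 − 41 = 59% at 40, and 100 − 40 = 60% at 80. That leaves 0.40 × 0.3 mM = 0.12 mM in solution, consistent with adsorption equilibrium at this dose. Doubling the time from 40 to 80 minutes gains only 60 − 59 = 1 percentage point.

I would conclude with high confidence that removal levels off near 60%. Run the FRAP readings as proposed and, if they come out this way, use 40 minutes for the larger batches at the same adsorbent-to-liquid ratio and comparable mixing.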